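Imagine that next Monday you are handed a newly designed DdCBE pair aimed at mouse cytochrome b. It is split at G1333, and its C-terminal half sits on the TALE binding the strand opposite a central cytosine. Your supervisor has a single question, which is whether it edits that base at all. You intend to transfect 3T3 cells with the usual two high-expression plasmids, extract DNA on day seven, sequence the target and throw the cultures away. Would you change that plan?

Some of you will want to turn the expression down, so let us recall when that pays. Strong expression from two plasmids sprinkles edits around the mitochondrial genome, at several to roughly fifteen times background. If you keep those cells and measure their respiration, you may blame your chosen mutation for damage done elsewhere. For that job you would join the monomers with T2A, add a hammerhead ribozyme after the stop codon, or both, and sequence the entire mitochondrial genome.

But look at where these cells end up. They go in the waste on day seven, and nobody measures a phenotype. An edit in some distant gene does not alter the answer to your supervisor's question. Lowering expression, meanwhile, would shrink the signal you want by two- to threefold, and a modestly active pair could slip below detection.

The halves are already in the better arrangement for a central cytosine in these cells, so there is nothing to fix there either. Use the two strong plasmids, include an untreated well, and sequence the target on day seven.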